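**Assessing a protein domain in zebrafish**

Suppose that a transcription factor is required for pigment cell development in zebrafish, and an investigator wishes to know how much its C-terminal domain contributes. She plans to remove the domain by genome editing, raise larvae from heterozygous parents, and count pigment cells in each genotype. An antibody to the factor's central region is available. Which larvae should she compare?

She should first compare protein levels in stage-matched homozygous and wild-type cells, since a deletion can alter dose too. In mouse pro-B cells, removing Pax5 CRD1 doubles or triples the protein; placing that deletion over a null reduces the excess and aggravates the defect. Fish need their own check. Unchanged protein permits the ordinary comparison. If it roughly doubles or more, surplus protein might mask the defect, although a single copy might exaggerate it. She should then score deletion/null, homozygous, null/+ and wild-type larvae together, reporting both mutant doses with their protein levels.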